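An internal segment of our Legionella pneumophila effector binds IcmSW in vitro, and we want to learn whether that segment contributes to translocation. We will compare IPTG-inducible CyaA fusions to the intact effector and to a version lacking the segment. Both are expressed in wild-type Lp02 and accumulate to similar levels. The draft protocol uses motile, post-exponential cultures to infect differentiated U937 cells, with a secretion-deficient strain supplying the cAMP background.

Post-exponential harvests distort comparisons involving ΔicmS bacteria, which degrade DotL on entering stationary phase and then export even adaptor-independent effectors poorly. Here both fusions are in bacteria with intact IcmS, so that cause is absent and the usual harvest stands.

We will match growth phase, confirm comparable fusion levels, infect with equal bacterial numbers, and measure cAMP at one hour. After subtracting background from both readings, we will divide the shortened fusion's signal by the intact fusion's. A ratio reproducibly below one will indicate that removing the segment impairs translocation.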